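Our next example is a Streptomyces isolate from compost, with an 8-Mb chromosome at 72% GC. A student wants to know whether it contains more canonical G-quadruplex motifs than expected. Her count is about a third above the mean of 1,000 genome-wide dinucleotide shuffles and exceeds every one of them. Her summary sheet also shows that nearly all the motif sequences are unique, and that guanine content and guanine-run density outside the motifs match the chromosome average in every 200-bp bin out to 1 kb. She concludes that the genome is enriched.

A quick dismissal of her result as a shuffling artifact would blame something this chromosome does not show. Recall when that artifact occurs. Motifs lie in broad G-rich patches, typically in an otherwise low-GC genome, and those patches would produce plenty of motifs by accident. Spread their guanines over the whole chromosome and the expected count collapses. That is the reason for shuffling within 1-kb windows.

Now look at her summary sheet. If patches were responsible, guanine runs would be crowded beside the motifs and still elevated hundreds of bases away. Her flanks are average all the way out. It is this measurement, more than the high GC content, that tells us the genome-wide background fairly represents the DNA around her motifs.

So we read her test in the ordinary way. No shuffle reached her count, giving p = (1 + 0)/(1 + 1,000), or about 0.001. She reports the observed and expected counts and a modest enrichment of predicted motifs. Whether they fold, or are favored by selection, remains a separate question.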